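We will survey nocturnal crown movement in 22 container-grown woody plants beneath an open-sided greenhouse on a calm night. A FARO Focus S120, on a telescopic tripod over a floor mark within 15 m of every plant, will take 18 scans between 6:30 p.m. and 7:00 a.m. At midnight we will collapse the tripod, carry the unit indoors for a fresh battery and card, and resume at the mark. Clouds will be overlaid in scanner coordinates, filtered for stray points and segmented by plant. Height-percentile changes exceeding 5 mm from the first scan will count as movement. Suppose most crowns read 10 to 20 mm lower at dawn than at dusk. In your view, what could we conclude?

Subtracting dusk heights from dawn heights cancels the scanner's position only if that position stays fixed. Swapping a battery and card in place might cause a negligible nudge, but you are collapsing and rebuilding the tripod. The floor mark restores horizontal position, not height, and a telescopic tripod can easily return a centimetre or two off. If it stands 15 mm higher, every crown reads 15 mm lower in scanner coordinates, three times your threshold.

Tilt could add to this, since just 0.05° gives about 13 mm at 15 m. The scanner's inclination compensation should remove much of that if applied, but it cannot correct height. Filtering and segmentation will not remove the offset either.

You therefore could not conclude that the crowns drooped, because the midnight reset alone could produce the whole result. Real movement is possible, and would appear as change within the uninterrupted runs before and after midnight, whereas a setup error would be a step shared by pot rims, posts and floor. Register the clouds to rigid structures or fixed targets, confirm that independent stationary surfaces agree to well under 5 mm, and recalculate. Ideally, also leave the tripod standing all night.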